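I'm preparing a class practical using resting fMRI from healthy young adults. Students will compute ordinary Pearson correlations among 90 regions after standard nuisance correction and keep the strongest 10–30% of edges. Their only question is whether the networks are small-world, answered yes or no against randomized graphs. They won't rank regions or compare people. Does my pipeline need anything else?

These graphs arise from regional signals fluctuating together, with contributions from both neural activity and head movement. Movement matters when metrics are compared across people. Sparse graphical lasso metrics in young adults, for example, can track it, which calls for regressing out the global signal before fitting.

Your students are asking only whether full-correlation networks are small-world, and that property appears with or without the regression. Keep your pipeline, and have them look for clustering well above that of degree-matched random graphs, together with a similar path length.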